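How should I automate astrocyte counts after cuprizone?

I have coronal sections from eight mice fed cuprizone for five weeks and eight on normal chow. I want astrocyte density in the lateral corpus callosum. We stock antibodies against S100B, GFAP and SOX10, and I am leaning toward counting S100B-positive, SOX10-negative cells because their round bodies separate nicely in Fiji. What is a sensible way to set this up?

Start with GFAP for that region. S100B labels nearly all GFAP-positive cells at the demyelinating midline, but laterally it can miss a third or more, even in controls. SOX10 exclusion removes oligodendroglia without recovering those astrocytes, so a change in which cells express S100B could pass for a change in density.

The evidence is limited, so check spare sections from both diets with GFAP, S100B, SOX10 and DAPI. At a fixed lateral position, tally SOX10-negative cells as GFAP only (G), S100B only (S) or both (B). Coverage is (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Both are upper bounds, since double-negative astrocytes are invisible. Take the marker with high, similar coverage across diets.

Only then write your macro. For GFAP, segment nuclei in 3D and score a surrounding shell, requiring continuity with a soma or emerging processes to reject passing fibers. Compare with blinded hand counts in each group, and count by hand if the macro fails. Report marker-positive astrocytes, and confirm with an independent marker before claiming that total number changed.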